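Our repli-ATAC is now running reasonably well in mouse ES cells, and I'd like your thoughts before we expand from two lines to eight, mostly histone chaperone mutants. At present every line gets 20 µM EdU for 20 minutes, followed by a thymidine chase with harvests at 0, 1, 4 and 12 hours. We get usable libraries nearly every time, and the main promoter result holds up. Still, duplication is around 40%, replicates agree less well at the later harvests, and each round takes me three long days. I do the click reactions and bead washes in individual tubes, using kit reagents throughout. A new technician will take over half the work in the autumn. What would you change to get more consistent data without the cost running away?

I'd first move the clicks and washes into PCR strips with a plate magnet and multichannel pipette, which should cut both labour and operator variation. Tagment at each harvest, freeze the purified DNA, then process whole time courses together.

The biggest reagent saving is homemade click mix. Start with 0.5 mM biotin picolyl azide, 0.1 mM copper sulfate, 0.5 mM THPTA and 10 mM fresh ascorbate, added last, for 30 minutes. Compare it with the kit on split DNA before switching.

Duplication of 40% is tolerable here and probably reflects limited labelled material. Try pooling two tagmentations per sample, set PCR cycles by qPCR, and check complexity with shallow sequencing.

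The late scatter may be partly biological. By 12 hours many labelled cells are replicating again, and EdU can delay ES cells, possibly more so in chaperone mutants. Check EdU against DNA content by flow for each line, and pilot 10 µM for 10 minutes, provided complexity holds. Unless you need the next cycle, drop 12 hours and spend the savings on replicates.

Aim for three biological replicates, with wild type in every batch, mutants shuffled between batches and fixed seeding densities. Spiking in one frozen batch of EdU-labelled Drosophila cells helps reveal global shifts. Have the technician run split samples alongside you first, then divide work by replicate so operator never tracks genotype.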